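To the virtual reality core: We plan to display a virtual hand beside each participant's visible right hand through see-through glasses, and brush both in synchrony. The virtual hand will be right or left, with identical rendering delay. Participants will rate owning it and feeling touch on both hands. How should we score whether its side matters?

Display lag is the usual concern, but yours is equal across conditions. I would look instead at your two ratings, which need not move together. Merge a responsive measure with a sluggish one and the change shrinks. Cells digesting a gelatin coating, for instance, make holes both underneath themselves and farther away, probably through released enzyme, and a total count understates a change concentrated in the distant holes.

Your sluggish measure may be touch. With rubber hands, limited evidence suggests that a wrong-sided hand loses ownership while touch still feels doubled. If virtual hands behave similarly, an average could suggest that side is irrelevant.

Test side on ownership alone, using a paired t-test and wording that mentions neither left nor right. Keep doubled touch secondary. Pilot both conditions and plot the ratings separately, which should show whether they diverge in your glasses and how many participants ownership requires.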